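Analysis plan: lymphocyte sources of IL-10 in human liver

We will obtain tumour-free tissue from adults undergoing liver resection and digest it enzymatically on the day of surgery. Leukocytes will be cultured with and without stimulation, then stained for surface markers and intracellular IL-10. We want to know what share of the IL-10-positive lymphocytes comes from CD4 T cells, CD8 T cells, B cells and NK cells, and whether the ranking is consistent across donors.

CD14 will be recorded in a dedicated channel and will not be used to exclude events before lymphocytes are identified. In human liver, some single CD8 T cells display CD14, and they make more IL-10 without stimulation than the other CD8 T cells. A conventional monocyte dump would therefore understate the CD8 contribution. The subset ranges from a small minority to nearly half of CD56-negative CD8 T cells, so the loss could also look like a biological difference between donors.

1. We will block Fc receptors before staining. HLA-DR, CD36, TLR2 and TLR4 will not serve as alternative exclusion markers, because each is enriched on the same T cells.
2. We will select live CD45+ events with lymphocyte scatter and apply stringent singlet gates. These gates are needed to remove monocytes and real T cell–monocyte pairs.
3. We will assign lineages by their defining markers. Within CD3+CD8+ cells lacking CD4, CD19 and CD56, we will display CD14 and set its threshold with a fluorescence-minus-one control. CD56-positive T cells will be tallied separately.
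4. Laboratories have obtained mixed results on the size of this subset, so we will measure it in our first few preparations. From the same files, we will calculate CD8 frequency and the IL-10-positive percentage with CD14-positive events retained and with them removed. No outside figure will be used as a correction factor.
5. For each donor and culture condition, we will divide the IL-10-positive cells in each lineage by all IL-10-positive lymphocytes. The CD8 contribution will also be shown split by CD14 staining.

The primary ranking of IL-10 sources will credit CD14-positive single CD8 T cells to the CD8 lineage.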